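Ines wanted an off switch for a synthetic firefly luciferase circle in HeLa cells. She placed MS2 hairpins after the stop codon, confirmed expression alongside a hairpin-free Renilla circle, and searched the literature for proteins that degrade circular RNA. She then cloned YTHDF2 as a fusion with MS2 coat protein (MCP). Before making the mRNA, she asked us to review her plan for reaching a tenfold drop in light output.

Most people would start with a known circle-decay factor, just as Ines did, and skip proteins that work on caps and tails. That choice will probably miss her target. Tethered YTHDF2 leaves more than half the output of plasmid-derived circles, whereas CNOT7 or DCP1A can leave under a tenth from synthetic ones. The formats differ and the evidence is limited, so she should compare all three directly.

Catalytic function is a poor basis for her shortlist. Inactive CNOT7 still represses, while the decapping enzyme DCP2 appears not to.

We recommend making MCP fusions of CNOT7 and DCP1A her lead candidates, delivered as capped, tailed mRNA. She should combine effector, firefly circle and Renilla circle at 6:1:1, totaling 100 ng per well of a 96-well plate, using RNase R-treated, gel-checked circles. At 48 hours, she should divide each firefly/Renilla ratio by the Flag-MCP ratio and look for 0.1 or less. Raw Renilla should stay steady, and a hairpin-free target should escape repression. Any claim of degradation also needs junction-spanning RT-qPCR.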